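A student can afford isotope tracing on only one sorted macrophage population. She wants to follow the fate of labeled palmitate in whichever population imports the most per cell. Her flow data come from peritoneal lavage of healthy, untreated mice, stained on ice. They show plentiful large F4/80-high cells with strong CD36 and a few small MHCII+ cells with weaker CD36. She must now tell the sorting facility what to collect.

**Question 1. Which population should she provisionally book, and why?**

She should book MHCII+CD206+ cells. Choosing by size or CD36 brightness would spend her budget on the population with lower BODIPY C16 uptake. An ice-cold stain sees only exposed receptor, whereas MHCII-high macrophages increase their surface CD36 within 20 minutes at 37 °C. An internal store could explain this, although that remains a hypothesis.

**Question 2. How should she confirm the choice before paying?**

The deciding test is direct uptake. She incubates one million cells at 37 °C for 20 minutes in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. She washes twice in cold buffer containing BSA, stains for viability and surface markers, and acquires at once. Gating on both CD206 and MHCII, she compares the small cells with residents from the same animal to find the size of the gap.

Four checks support that result:

1. She fixes and permeabilizes an aliquot and stains enzymes for two hours at 4 °C with Fc block. CPT1A and SDHA should be higher in the small cells, and ACC1 and G6PD in residents.
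2. She consults available transcript data, expecting more Cd36 and Pparg in MHCII+ cells. When enzymes and transcripts agree, they outweigh the surface stain.
3. She stains CD36 on chilled cells and on cells warmed for 20 minutes, then calculates (warm − background)/(cold − background). Values above one suggest understated availability. Each subset needs its own ratio, since residents would swamp a pooled value.
4. She examines the mitochondrial dyes, expecting stronger TMRM with similar MitoTracker in the small cells.

**Question 3. What remains unsettled?**

Uptake does not establish oxidation, which her tracing must address. Dependence on CD36 needs blockade or deletion. Inflamed mice or other tissues need fresh testing, and enzymes alone will not suffice: maturing small intestinal macrophages gain many metabolic proteins while losing mitochondrial mass and potential.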